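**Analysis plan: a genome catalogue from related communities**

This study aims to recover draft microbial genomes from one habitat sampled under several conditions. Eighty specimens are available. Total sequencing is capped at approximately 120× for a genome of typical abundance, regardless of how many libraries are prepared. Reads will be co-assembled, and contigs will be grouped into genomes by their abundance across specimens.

**Rationale.** Allocation and binning software will be selected jointly. Sequencing every specimen leaves 1.5× each, where counting noise and pseudocounts can degrade the profiles used by coverage-based tools such as CONCOCT.

**Candidate designs.** Design A will pair CONCOCT with 12 specimens from contrasting conditions at 10× each. Coverage will be computed per specimen and never merged. Design B will pair all 80 specimens with MetaGen, which fits a multinomial mixture to raw read counts and can exploit numerous shallow libraries. Both will exclude contigs below 1 kb.

**Selection.** Support for this trade-off rests mainly on simulations with older tools, and independent findings are mixed. We will therefore simulate a comparable community at 120×, divided among 5, 12, 20, 40 and 80 samples, and evaluate both binners by precision, recall and adjusted Rand index. The more accurate design will be adopted. A tie will favor B, which is less likely to miss transient organisms.

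**Validation.** Final bins will be assessed with single-copy genes and, where references exist, taxonomic agreement. We will not assume that they resolve strains.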